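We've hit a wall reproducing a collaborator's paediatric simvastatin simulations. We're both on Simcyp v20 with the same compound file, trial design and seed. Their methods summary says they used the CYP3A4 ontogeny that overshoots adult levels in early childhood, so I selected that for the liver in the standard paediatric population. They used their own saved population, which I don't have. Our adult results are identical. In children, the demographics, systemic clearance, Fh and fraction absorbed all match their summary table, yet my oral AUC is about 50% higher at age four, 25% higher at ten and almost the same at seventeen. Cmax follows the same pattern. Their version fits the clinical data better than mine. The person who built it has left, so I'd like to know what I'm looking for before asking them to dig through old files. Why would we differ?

My best bet is that their saved population has a different intestinal CYP3A4 ontogeny. With clearance, Fh and fraction absorbed matching, Fg is what remains, and simvastatin has extensive gut metabolism. In v20, the overshooting liver profile (Upreti, profile 2) comes by default with no intestinal ontogeny, so check whether your gut curve is flat. They may have applied the overshoot to both organs, lowering Fg in young children, with the difference fading towards adulthood.

Copy your population, enter the hepatic profile 2 parameters in the intestinal CYP3A4 ontogeny and rerun. Your Fg should fall by about a third at four and a fifth at ten. If it doesn't, export intestinal abundance by age to confirm that the edit took effect.

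Ask them for Fg by age and the intestinal CYP3A4 settings, or the population file itself. A real intestinal overshoot is uncertain, and their better fit could be compensating for something else, so check both gut curves against your clinical data by age before adopting theirs.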